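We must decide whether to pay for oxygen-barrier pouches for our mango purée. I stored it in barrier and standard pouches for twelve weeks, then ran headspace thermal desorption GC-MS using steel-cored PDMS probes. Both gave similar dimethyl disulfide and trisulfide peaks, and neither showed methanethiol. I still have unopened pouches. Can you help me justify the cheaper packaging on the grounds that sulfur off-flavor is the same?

Your peaks arise after vapors enter a coating, sit on the device and pass through hot desorption, so they record whatever survives or forms along the way. With steel-cored probes, even hundreds of µg/kg of methanethiol can go unseen, and trisulfide may read high. Oxidation on steel is suspected rather than demonstrated. Two quite different purées could thus look alike, and a carbon-containing coating is no dependable cure.

Before choosing, reanalyze the unopened pouches with a thin-film SPME device plus one glass-jacketed PDMS stir bar.

1. Condition the pair in nitrogen at 230 °C for one hour, extending to three between uses.
2. Weigh 3 g of purée into a 20 mL vial, add internal standard, and seal with both devices hanging at a consistent headspace depth.
3. Keep it still at 40 °C for 150 minutes. Check 60 to 180 minutes for mango, going no longer once response flattens or scatter grows.
4. Put both devices in one tube and desorb splitless at 50 mL/min. Hold 30 °C for 1.5 minutes, climb at 100 °C/min to 240 °C, and hold five minutes.
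5. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings are serviceable, though not optimized.
6. Calibrate in mango. Take 3σ/S and 10σ/S as detection and quantitation limits, where S is the slope and σ is the standard deviation of the lowest standard's response. Confirm values under 5 µg/kg by spiking.

The evidence is limited and varies by lab, so validate your film and detector first. Add methanethiol alone at around 10 µg/kg, and check that it appears without extra polysulfides. High or mixed spikes can disguise a failure.

If replicate pouches still match on all three compounds, you have support for the cheaper packaging.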